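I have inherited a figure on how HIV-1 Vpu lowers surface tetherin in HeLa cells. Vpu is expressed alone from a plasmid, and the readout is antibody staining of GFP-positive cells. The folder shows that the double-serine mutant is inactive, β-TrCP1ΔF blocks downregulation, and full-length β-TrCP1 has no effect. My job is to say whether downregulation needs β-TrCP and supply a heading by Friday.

A rushed heading, "Downregulation requires β-TrCP," would count one piece of evidence twice. Mutation removes the docking motif and ΔF masks it, so either could shut out another partner. Full-length receptor may simply occupy the site less. Friday's heading can claim only a motif requirement.

To go further, I need cells lacking both β-TrCP paralogs, plus a receptor add-back. In those and the parental cells, I will compare wild-type and mutant Vpu, dividing each tetherin signal by that line's empty-vector signal. Total tetherin gets a separate blot.

If wild type becomes as weak as the mutant and recovers with add-back, the motif-dependent effect needs the ligase here. If it keeps an advantage in the knockout, that supports a ligase-independent role for the motif.

Surviving siRNA would prove little, even if Vpu-driven CD4 degradation failed alongside. Vpu can counter tetherin after knockdown, although knockout can erase nearly all the motif-dependent activity. Results conflict between labs for unknown reasons, so I must test our HeLa stock directly.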